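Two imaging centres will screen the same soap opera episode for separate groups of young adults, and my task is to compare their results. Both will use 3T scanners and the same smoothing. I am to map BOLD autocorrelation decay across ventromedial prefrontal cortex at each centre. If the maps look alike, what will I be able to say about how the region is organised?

These images come from tissue beside air-filled sinuses, which distort the magnetic field in similar places at either centre. Matching maps could therefore reflect shared measurement problems as well as shared biology. Nor can I assume that bad signal only hides slowness. In smoothed television scans of this region, decay tends to be longer where temporal signal-to-noise ratio (tSNR) is lower. Whether the distortion causes that is unsettled, and the finding varies among labs, so I'll examine each centre separately.

I need two numbers per voxel. One is tSNR, the mean before denoising divided by temporal standard deviation. The other is when a·exp(−bt) + c, fitted to autocorrelation out to 100 seconds, drops to 0.1. I'll flag fits that stay above it and plot the pairs person by person.

Given consistently negative slopes, I'll regress out tSNR within each centre and correlate the residual maps. Regression may remove real organisation, and anatomical artifacts could still replicate. I'll report original and adjusted maps, and highlight the features that recur in both forms.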